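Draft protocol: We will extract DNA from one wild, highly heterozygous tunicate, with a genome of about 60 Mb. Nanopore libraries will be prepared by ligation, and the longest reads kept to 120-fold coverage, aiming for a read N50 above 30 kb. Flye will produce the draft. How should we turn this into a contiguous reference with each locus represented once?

Comments: The input contains two versions of something that the output should contain once. A program that builds by joining overlapping pieces stalls where those versions disagree, and deleting the spare version afterwards leaves the interruption in place.

Here, divergent alleles will fork the assembly graph, so expect an oversized, fragmented draft. Purging removes redundant allelic contigs, or haplotigs, but can miss some and mends no breaks. If one purge is insufficient, remove the reads behind the haplotigs and build again:

1. Record size, N50, and BUSCO completeness and duplication, then flag haplotigs with purge_dups.
2. Align the current reads to the whole assembly, haplotigs included, using LAST and last-split.
3. Discard reads assigned to haplotigs, keeping all others, even unaligned ones.
4. Reassemble from scratch with Flye, using a 10 kb minimum overlap.
5. Repeat until no haplotigs are flagged, saving every assembly and resetting coverage cutoffs each time.
6. Reject rounds that lose appreciable completeness. Polish the one that best balances contiguity and low duplication, which need not be the last.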